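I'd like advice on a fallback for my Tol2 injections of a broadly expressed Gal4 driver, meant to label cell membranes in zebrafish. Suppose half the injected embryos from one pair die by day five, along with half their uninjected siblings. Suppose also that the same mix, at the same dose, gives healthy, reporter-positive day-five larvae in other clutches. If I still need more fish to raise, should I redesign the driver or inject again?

Inject again. A redesign is warranted when the driver protein kills embryos, as Gal4-VPR does when expressed from ubiquitin B through Tol2, and QF-VPR is then the replacement. In your scenario, however, siblings that never met the needle die just as often, and other clutches express the driver and stay healthy. Those losses belong to the clutch.

Set up pairs that give good eggs, keep uninjected siblings alongside, and select healthy fluorescent larvae on day five. Keep your construct and dose, and inject more embryos from a good clutch.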